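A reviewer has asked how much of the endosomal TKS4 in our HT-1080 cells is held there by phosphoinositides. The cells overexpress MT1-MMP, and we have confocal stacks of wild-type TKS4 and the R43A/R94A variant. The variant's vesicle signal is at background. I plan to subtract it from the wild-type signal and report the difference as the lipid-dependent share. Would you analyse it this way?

No, that difference would probably overstate the share greatly. R43A alone reduces endosomal localisation only slightly, whereas R94A abolishes it. In the relative TKS5, the first arginine supports lipid binding and the second supports MT1-MMP association, so your subtraction probably counts lost protein association as lost lipid binding.

1. Build R43A and R94A. Verify the assignment for TKS4 by testing lipid binding and MT1-MMP co-immunoprecipitation, with full-length and PX-only constructs.
2. If R43A loses only lipid binding, compare it with wild type. Use intensity in segmented endosomes, with TKS4 and MT1-MMP expression matched.
3. Follow wild-type TKS4 through 15 minutes in 6 µM SAR405 to remove endosomal PI3P. The decline should resemble the R43A defect, while pools using other lipids should remain.
4. Compare intact and tail-deleted MT1-MMP in an MT1-MMP knockout, where native protein cannot mask the effect.

Agreement would support both inputs under overexpression, though it would not prove direct contact with MT1-MMP. Without these experiments, tell the reviewer that an intact PX domain is necessary and the lipid share is unknown.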